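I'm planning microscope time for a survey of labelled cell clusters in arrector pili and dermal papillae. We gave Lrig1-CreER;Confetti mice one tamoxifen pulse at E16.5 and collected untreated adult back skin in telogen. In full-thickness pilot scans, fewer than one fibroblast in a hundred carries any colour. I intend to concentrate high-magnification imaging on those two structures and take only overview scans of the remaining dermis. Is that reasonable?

Most people would start with the arrector pili and dermal papillae, and here that is the right choice. The plan would miss much of the label after efficient induction, when Lrig1-CreER also marks many sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. Your pilot shows labelling below one percent, however. That is a sparse trace, which should fall mainly in the two structures you chose.

Go ahead with your schedule. Select follicles systematically, without first looking for colour, and collect stacks through each papilla and its associated muscle. Use a nuclear stain to count cells, and record the colour and size of each cluster. Include unlabelled structures in the denominator when reporting how often each structure is marked. Summarise by mouse, and set detection thresholds with uninduced skin as usual.

Overview scans are adequate for the remaining dermis, where you should expect little label. Note any coloured cells you encounter there, and state your measured efficiency in the report so readers know which conditions the distribution represents.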